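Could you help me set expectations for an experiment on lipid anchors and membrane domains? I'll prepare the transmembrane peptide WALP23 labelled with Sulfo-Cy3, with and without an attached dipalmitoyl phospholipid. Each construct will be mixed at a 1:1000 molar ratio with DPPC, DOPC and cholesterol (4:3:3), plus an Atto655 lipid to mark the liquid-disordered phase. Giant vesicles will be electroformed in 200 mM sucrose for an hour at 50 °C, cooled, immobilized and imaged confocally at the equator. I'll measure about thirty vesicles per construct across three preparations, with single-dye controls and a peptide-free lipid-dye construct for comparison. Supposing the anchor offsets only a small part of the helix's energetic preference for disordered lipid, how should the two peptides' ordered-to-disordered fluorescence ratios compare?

Both peptides should have ordered-to-disordered ratios well below one, with the anchored version slightly higher. Both will be brightest in the same domains as the Atto655 marker, and the anchor will not reverse that preference.

After background subtraction, the intensity ratio approximates the partition coefficient, which depends exponentially on the free energy of transfer between phases. WALP23 packs poorly into the thicker, tightly ordered DPPC and cholesterol phase, whereas saturated palmitoyl chains fit it well. As a rough illustration, a helix penalty of 6 kJ/mol gives a ratio near 0.09 at room temperature. If the anchor offsets 1 kJ/mol, that rises to about 0.13, which still leaves the disordered phase seven or eight times brighter.

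Since WALP23 is very hydrophobic, it is reasonable to wonder whether aggregation could set the apparent preference. That would require a substantial share of the peptide to be clustered. At 1:1000, even complete segregation into a disordered phase containing a third to a half of the lipid gives only about one peptide per 300 to 500 lipids. WALP23 is reasonably matched to that phase's thickness, has no strong dimerisation motif, and carries a charged dye that discourages sticking, so it should be mostly monomeric. Both constructs also share the same helix and loading, and any modest clustering would tend to reinforce exclusion from ordered lipid. It doesn't change the prediction.

Your peptide-free lipid construct should give a clearly higher ratio than either peptide, showing how the anchor behaves without the helix. Use the single-dye controls to correct bleed-through into the dim ordered-phase signal, and compare the constructs preparation by preparation. Their vesicle distributions will probably overlap, so the anchor's effect should appear as a small upward shift in the mean, possibly near the limit of what three preparations can resolve.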